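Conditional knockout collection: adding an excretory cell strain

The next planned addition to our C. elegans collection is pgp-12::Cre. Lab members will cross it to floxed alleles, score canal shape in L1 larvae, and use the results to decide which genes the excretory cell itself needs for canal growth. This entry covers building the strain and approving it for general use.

A quickly approved strain could assign genes to the wrong cell. Existing pgp-12 reporters are also expressed in other embryonic tissues, and any deletion Cre made there would be permanent.

1. Build a second version using the 785 bp upstream of the T28H11.8 start codon, since that fragment's reporter is detectable only in the excretory cell.
2. Cross each version, at its working copy number, to a ubiquitous recombination reporter and image whole embryos through hatching. This is the decisive check. Whether stray activity comes from the fragment or from its surroundings, it disqualifies the line.
3. Record when excision occurs. T28H11.8 is active by threefold, but protein made earlier may persist, so normal lumen initiation does not show that a gene is dispensable.
4. If you follow up with ZF1 depletion, include tag-only animals, because endogenous ZIF-1 removes tagged protein from early somatic cells. Use zif-1(gk117) when those cells need it.
5. Deposit only a line whose recombination is confined to the excretory cell. If neither passes, use mosaic analysis.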